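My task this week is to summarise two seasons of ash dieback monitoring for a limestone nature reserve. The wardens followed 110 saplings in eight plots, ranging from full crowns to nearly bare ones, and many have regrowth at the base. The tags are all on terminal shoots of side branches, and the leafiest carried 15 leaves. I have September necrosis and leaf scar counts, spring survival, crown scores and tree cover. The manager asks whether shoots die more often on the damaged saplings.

The basal regrowth makes me check what was actually tagged. Damage can be understated when tags end up on vigorous collar sprouts with more than 20 leaves, because those can remain healthy while the tree above them fails. Here the tags are on side branches and no shoot exceeds 15 leaves. The regrowth never entered the data, so I have no vigorous class to split off and no dilution to correct.

I will run the standard analysis on the whole sample. As always, shoots killed by girdling beneath the annual growth get a missing survival value. I will model the logit of leaf necrosis on crown status and cover, then the logit of shoot death on the same predictors plus necrosis probability and defoliation. Both binomial models will have random effects for tree and plot-by-year.

The manager will get the mortality for each crown group and the odds ratio with its interval. Those figures compare the same kind of shoot across trees, and they answer her question directly.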